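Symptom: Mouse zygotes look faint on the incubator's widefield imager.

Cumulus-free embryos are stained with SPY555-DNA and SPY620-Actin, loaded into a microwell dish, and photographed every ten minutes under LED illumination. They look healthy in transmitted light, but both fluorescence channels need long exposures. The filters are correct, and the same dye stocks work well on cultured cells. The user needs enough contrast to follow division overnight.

**Possible cause:** The zona pellucida is still present. Porous though it is, its removal reportedly improves staining markedly.

**Remedy:** Try removal before raising LED power or dye concentration, either of which can disrupt mitosis. Watch fresh zygotes in acid Tyrode's, lift them out as soon as the zona goes, and rinse straight through several KSOM drops before staining. Then redetermine exposure on these embryos, as the old long exposures may saturate the camera.

**Check:** Support is limited to one laboratory's unmeasured observation. Verify it by imaging treated and intact siblings identically, without clipping.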